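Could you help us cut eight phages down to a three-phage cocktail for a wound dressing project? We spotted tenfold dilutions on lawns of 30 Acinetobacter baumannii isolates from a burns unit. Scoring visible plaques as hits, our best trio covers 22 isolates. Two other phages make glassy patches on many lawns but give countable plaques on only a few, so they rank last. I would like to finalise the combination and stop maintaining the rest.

Test the pairs without plaques for replication in broth before you choose or discard any phage. With A. baumannii, both blank spots and glassy patches can conceal productive infection, although clearing can also occur without it. Your ranking counts all of these as failures, so the bottom two phages may be broader than they look.

Start by assigning each phage an indicator, meaning a strain on which it gives countable plaques. This choice matters most, because a negative titration on a lawn that cannot show plaques tells you nothing.

For each doubtful pair, put 60 µl of overnight culture into 6 ml LB with phage at roughly 10^4 PFU/ml. Prepare three such cultures and shake them at 37°C. Include the phage with a known host, the phage in sterile broth to measure carryover, and uninfected bacteria to expose prophages or inhibitors. Continue for three days, moving a hundredth of each culture into fresh broth daily. Collect samples before both transfers and at the finish, filter out the cells, and titre on the indicator.

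Dilution alone reduces the input to about 1 PFU/ml, far under the 200 PFU/ml visible in a 5 µl spot. Score liquid replication when phage remains detectable, well above carryover, and the controls are clean. Score no infection detected when it vanishes despite flourishing on the known host. If it rises late or in just one tube, start again from the original stock, as you may have selected a mutant.

Next, measure suppression by comparing OD600 curves with and without phage at a multiplicity of infection of 1. Inspect the wells and use only readings before clumping, roughly the first ten hours. An unchanged curve cannot exclude infection, and replication alone does not establish therapeutic value.

Finally, recalculate coverage with plate and broth evidence listed separately, and favour trios that both replicate on and suppress the most isolates.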